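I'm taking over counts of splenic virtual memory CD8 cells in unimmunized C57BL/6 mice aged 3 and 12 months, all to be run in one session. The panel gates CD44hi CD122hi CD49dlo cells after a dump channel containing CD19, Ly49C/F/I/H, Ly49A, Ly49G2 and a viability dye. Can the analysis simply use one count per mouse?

Day-to-day instrument drift would be the usual concern, but there is only one session. I do notice that I'm trusting a marker definition across different states, where it could pick up a second cell type. The antibody CC1 does that, marking nerve-insulating cells in healthy spinal cord but sometimes neurons too after injury.

For that to hurt me, the second population must reach my gate. Ly49+ regulatory CD8 cells share this phenotype and peak in middle age, so they can inflate the apparent gain, though reports vary and an unsplit gate needs checking. Reading down our dump list, however, I find the very antibodies that exclude them. My cells are already Ly49−.

I'll keep the panel, calculate one count per spleen, and compare the ages as usual, with each mouse as a replicate.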